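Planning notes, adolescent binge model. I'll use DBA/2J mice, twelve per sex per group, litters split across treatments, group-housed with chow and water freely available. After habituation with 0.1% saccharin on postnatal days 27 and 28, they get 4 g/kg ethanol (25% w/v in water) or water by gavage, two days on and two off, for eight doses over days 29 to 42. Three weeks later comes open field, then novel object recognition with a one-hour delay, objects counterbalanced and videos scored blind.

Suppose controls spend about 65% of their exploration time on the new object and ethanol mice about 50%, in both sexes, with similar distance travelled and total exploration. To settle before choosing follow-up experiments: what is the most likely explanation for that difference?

The preference score begins with a mouse inspecting an object, passes through an hour of retention, and ends as a choice to investigate something new. The signal could first be lost at inspection, through sedation, poor movement or reluctance to approach. However, ethanol clears within hours, acute withdrawal is long over at three weeks, and distance and total exploration match. Provided exploration also matches during the sample phase, both groups had a similar chance to learn. The glaucoma of DBA/2J mice develops months after this test at about nine weeks of age.

Storage could suffer if dosing undernourished the developing animals. Each dose is 16 mL/kg of a solution that can irritate the stomach, and intoxication will interrupt feeding for some hours. Yet the ethanol supplies only about 28 kcal/kg, roughly 5% of daily intake, and the eight doses are interspersed with rest days and followed by three weeks of free feeding. Abolishing recognition through malnutrition would probably require substantial, sustained growth failure, whereas a small, transient lag is more likely here. The weights taken for dosing will show which occurred.

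Finally, an intact memory could go unexpressed if ethanol reduced attraction to novelty. Outright avoidance should push preference below 50% or reduce exploration. Simple indifference is harder to exclude, but nothing in the activity data points to reduced curiosity, and counterbalancing deals with preference for a particular object.

The most likely explanation is therefore a lasting impairment of object recognition memory caused by ethanol acting on the adolescent brain. Follow-up can reasonably focus on perirhinal cortex and its prefrontal and hippocampal connections. Adding a delay of a few minutes would help locate the failure: normal preference would indicate faster forgetting, while chance performance would point to encoding, discrimination or interest in novelty.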